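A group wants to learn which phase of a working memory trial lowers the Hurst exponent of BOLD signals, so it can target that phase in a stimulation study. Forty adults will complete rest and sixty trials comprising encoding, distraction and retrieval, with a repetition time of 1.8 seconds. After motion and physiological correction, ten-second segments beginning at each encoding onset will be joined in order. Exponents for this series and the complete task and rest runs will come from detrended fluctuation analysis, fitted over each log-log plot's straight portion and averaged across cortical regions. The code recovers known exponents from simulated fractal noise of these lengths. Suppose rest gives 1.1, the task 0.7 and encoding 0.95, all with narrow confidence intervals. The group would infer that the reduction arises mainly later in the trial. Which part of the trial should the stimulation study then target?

Motion and physiological noise can both shift a scaling exponent, but they have been corrected, and neither obviously explains an encoding value lying between task and rest. Short series can bias the estimate, although the simulations show that the code copes with these lengths. Those simulations, however, test continuous fractal noise, whereas the encoding series is assembled from sixty separate pieces.

At a repetition time of 1.8 seconds, each piece contains only five or six samples. Detrended fluctuation analysis needs a range of window sizes, starting at about that length and extending to dozens of samples. Nearly every fitted window therefore crosses a join, and the slope mainly describes how the signal varies from one trial to the next. It says very little about dynamics within encoding. The haemodynamic delay adds to the difficulty, because the first several seconds of each piece largely reflect what happened before encoding began.

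Could this procedure give 0.95 even if later phases had no special role? The complete task run contains a repeating response to the trial cycle, which adds fluctuation at scales up to the trial length and flattens the plot beyond it. That can lower the fitted exponent. Sampling the same phase of every trial removes much of this alternation while retaining slow background fluctuations, so the exponent can return towards its resting value. Segments taken from distraction or retrieval might do exactly the same. A straight plot and narrow intervals would not expose this, since every participant's data undergo the same operation. Nor do exponents combine as an average of phases, so a high encoding value does not imply a low value elsewhere.

These results therefore identify no target, and encoding remains a candidate. That judgement is firm, although how much of the difference comes from splicing is unknown. The group should postpone choosing and apply identical splicing to the resting runs and the other phases, allowing for haemodynamic delay. If all give about 0.95, the apparent sparing of encoding belongs to the method.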